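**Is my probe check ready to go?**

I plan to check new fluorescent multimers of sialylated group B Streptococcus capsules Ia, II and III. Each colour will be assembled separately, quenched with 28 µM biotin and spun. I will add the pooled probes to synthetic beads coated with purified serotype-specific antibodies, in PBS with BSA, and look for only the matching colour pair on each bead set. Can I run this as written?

**Best answer**

The usual fear is that polysaccharides will swap colours in the pool, but separate assembly and biotin quenching address that.

You are also taking a label as proof of identity, which misleads when it has unsuspected destinations. Supposedly gland-specific fly drivers can kill larvae when linked to a death gene, probably by acting in other organs. Your probes similarly stain unintended human B cells, apparently through Siglec receptors for sialic acid. Cell counts therefore need a 10 µg/mL anti-Siglec-9 pre-block and a gate for exactly two colours.

For that to happen, Siglecs must be present, and your tubes contain neither cells nor serum to supply them. Run it as written, with no Siglec blocker, and pass each probe if it stains its matching beads and leaves the others negative.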